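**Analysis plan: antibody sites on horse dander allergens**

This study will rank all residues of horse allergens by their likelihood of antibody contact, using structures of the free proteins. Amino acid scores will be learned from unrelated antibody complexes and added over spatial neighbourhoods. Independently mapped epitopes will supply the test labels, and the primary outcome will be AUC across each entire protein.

Scores will be log(epitope frequency/background frequency), with all non-epitope residues, buried or exposed, as background. We will sum them within 22 Å of each Cα, tapering weights from 1 to 0.2.

On antibody-bound chains, surface-only tables reduce all-residue AUC, more severely at stricter cutoffs, and modelling exposure separately repairs this incompletely. Whether that extends to free allergens is unsettled, so we will also evaluate a table filtered at 10% relative accessibility on the same held-out families. We will retain the unfiltered table unless filtering wins consistently across families.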